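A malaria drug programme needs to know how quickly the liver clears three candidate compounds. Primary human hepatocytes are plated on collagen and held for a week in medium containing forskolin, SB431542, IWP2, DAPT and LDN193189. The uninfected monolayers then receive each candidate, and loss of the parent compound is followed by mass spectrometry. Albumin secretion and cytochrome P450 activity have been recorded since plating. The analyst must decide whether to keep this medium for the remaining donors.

These wells contain no parasites, so the result depends on hepatocyte function, which the five compounds were chosen to preserve. The cocktail becomes a poor choice when week-old cultures must support *Plasmodium falciparum* schizonts. Well-differentiated cells do not guarantee parasite growth, and additives must then be selected individually by their effects on the schizonts. A clearance assay makes no such demand, even when the drugs are antimalarials. Keep the medium, confirm enzyme activity in each donor with the usual reference substrates, and calculate clearance from the depletion curves.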